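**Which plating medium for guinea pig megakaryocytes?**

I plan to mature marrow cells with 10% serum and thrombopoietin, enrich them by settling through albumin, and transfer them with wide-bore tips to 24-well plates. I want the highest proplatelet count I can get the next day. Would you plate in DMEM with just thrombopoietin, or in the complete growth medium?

**Best answer**

Shear damage is the standard worry with these big cells, but settling and wide-bore tips already minimise it.

Your real choice is whether to keep stimulating growth after you need something else from the cells. Sustained pressure to cycle often competes with the last stage of differentiation. Mouse megakaryocytes make proplatelets almost solely in G1, so if yours are similar, complete medium could leave good cells round and lower your count.

I'd favour your first option. In mouse cultures, serum withdrawal after enrichment can boost formation within 24 hours, apparently through G1 arrest, even in marrow cells given none of their customary hirudin. Labs disagree about the benefit, though, and for guinea pig it's an extrapolation.

Mature in serum, wash gently without it after enrichment, and go immediately into warm, serum-free DMEM. For at least three independent preparations, run complete-medium wells alongside at the same thrombopoietin dose, and let viability and absolute proplatelet-bearing cell counts decide.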